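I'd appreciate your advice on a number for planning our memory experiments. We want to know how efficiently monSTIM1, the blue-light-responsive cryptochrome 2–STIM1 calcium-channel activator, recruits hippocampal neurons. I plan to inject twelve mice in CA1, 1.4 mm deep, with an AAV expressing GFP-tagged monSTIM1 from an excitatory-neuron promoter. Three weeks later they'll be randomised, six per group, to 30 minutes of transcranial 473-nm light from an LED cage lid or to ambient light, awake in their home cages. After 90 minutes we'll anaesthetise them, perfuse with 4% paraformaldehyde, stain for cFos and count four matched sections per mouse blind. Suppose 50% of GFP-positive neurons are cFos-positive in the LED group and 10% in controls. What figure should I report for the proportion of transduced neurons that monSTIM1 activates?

A transduced neuron first spends three weeks expressing monSTIM1 under room lighting. Leaky activation is possible, but only 10% of control neurons express cFos, which argues against substantial ongoing activation.

When the LED comes on, attenuated light reaches CA1, the sensitive cryptochrome clusters, and calcium enters. The mouse also sees the light, so arousal could induce cFos independently. Explaining the whole rise would require a lighting change in a familiar cage to recruit CA1 at least as strongly as exploring a new environment. That is unlikely, although a smaller contribution is plausible.

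After illumination, calcium subsides while cFos protein accumulates, remaining near its peak at sampling. Anaesthesia and prompt perfusion take only minutes, too little time to make or lose much protein.

The figure to report is therefore about 40 percentage points of light-induced cFos positivity among GFP-positive neurons, alongside the raw 50% and 10%. This equals about 44% of otherwise negative neurons (40/90). Roughly 40% is a reasonable planning figure for this illumination protocol, and an LED-exposed GFP-only group in the memory experiments would measure any share due to light alone.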